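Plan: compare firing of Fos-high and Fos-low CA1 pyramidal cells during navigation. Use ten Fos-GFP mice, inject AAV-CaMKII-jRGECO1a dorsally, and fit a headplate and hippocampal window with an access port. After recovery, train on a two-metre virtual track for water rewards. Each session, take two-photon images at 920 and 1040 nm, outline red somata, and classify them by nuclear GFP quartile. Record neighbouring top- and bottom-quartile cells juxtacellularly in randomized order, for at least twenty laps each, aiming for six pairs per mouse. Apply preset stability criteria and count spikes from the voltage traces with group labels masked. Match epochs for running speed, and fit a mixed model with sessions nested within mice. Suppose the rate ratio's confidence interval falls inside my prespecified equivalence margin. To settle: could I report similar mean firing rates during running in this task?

An equivalence result is convincing only if the method could have shown a difference, so let's look for anything that would push these groups artificially together.

We can start with the calcium indicator. If firing were inferred from fluorescence, saturation during bursts and missed single spikes could compress a real difference. Here jRGECO1a serves to outline somata, and spikes come from voltage traces. Calcium buffering might affect excitability somewhat, but both groups carry the indicator. Choosing cells by their outlines also avoids requiring them to show calcium transients before inclusion.

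Could the labels be mixed up? The red indicator can contribute some green fluorescence, but it is largely excluded from the nucleus, where we measure GFP. Separate excitation wavelengths help, and comparing extreme quartiles among neighbours limits confusion from depth and window clarity. GFP does lag behind Fos induction and fade over hours, but we classify afresh each session. The groups therefore represent reporter level at that session, which is a reasonable working definition of Fos-high and Fos-low.

Next we have the pipette and the behaviour. Juxtacellular recording leaves the cell's contents intact, while preset stability criteria and randomized order guard against irritation and drift. Speed matching removes a major influence on CA1 firing, and twenty laps sample the track repeatedly. The model accounts for shared sessions and animals. Widely varying rates would tend to widen the interval, making equivalence harder to reach. The groups could still differ in bursting or spatial tuning, but that would not contradict similar means.

None of these risks looks likely to manufacture the result, so I am fairly confident we should go ahead as planned. If the whole interval falls inside the prespecified margin, you can report that Fos-high and Fos-low cells, as classified by the reporter, had similar mean firing rates during running in this task, giving the ratio, interval and margin.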